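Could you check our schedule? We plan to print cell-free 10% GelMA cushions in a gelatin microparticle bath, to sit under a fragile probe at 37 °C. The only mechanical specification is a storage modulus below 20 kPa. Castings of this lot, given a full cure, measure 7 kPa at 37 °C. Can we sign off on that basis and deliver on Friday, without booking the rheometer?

Most people would worry that GelMA stiffens when cool, but you test and use it at the same temperature.

More interesting is that one class of specimen is vouching for another, which biases predictions toward the first. Ecologists find this when a watering rule from artificial soil overstates the water available to worms in natural soil. Likewise, castings overstate the stiffness of bath-printed GelMA, which can be more than 16 times softer, probably because melted particles leave pores.

For that to spoil a decision, you would need a minimum stiffness or an actual value. You have only a ceiling. Your cushions may well be a few hundred pascals, but the castings already pass, and softening takes you further below the limit. Sign them off as under 20 kPa, leave the rheometer unbooked, and deliver on Friday.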